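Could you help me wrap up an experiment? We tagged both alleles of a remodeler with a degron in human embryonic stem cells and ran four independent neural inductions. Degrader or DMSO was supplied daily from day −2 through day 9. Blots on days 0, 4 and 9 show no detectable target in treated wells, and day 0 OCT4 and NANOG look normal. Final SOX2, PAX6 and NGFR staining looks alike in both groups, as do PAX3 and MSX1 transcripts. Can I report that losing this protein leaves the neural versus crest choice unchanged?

Yes, within the precision of your measurements. A negative degrader result can mislead when dosing begins with the differentiation cue or after it, because leftover protein or lingering chromatin states may carry cells through the decision. Your dosing began two days before induction, and the protein was undetectable when the cue arrived and at both later checks. That concern does not apply, so analyze this as an ordinary paired comparison.

1. Gate live single cells, set thresholds from your staining controls, and apply the same gates to both conditions within each induction.
2. Record the SOX2/PAX6 double-positive fraction and the NGFR-positive, SOX2/PAX6 double-negative fraction. Joint gates keep a small crest population from disappearing into an average.
3. Normalize PAX3 and MSX1 to stable reference genes, and do the statistics on the ΔCt values.
4. Average technical replicates so that each induction contributes one treated value and one vehicle value per readout.
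5. Subtract vehicle from treated within each induction. With four pairs, the 95% confidence interval is the mean difference ± 3.18 × s/2, where s is the standard deviation of the four differences.
6. Compare each interval with the smallest change you would consider biologically meaningful. If it excludes changes that large, you have a useful negative result. If it is too wide, add inductions on the same schedule.
7. Show the paired values alongside the blots, the pluripotency markers and the dosing schedule.

If the intervals are narrow, write that depletion before and throughout induction caused no detectable change in these neural and crest readouts by day 9. Keep the claim to this line, protocol and stage, since the protein could still matter later. You do not need a series of start times or washouts to support it.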